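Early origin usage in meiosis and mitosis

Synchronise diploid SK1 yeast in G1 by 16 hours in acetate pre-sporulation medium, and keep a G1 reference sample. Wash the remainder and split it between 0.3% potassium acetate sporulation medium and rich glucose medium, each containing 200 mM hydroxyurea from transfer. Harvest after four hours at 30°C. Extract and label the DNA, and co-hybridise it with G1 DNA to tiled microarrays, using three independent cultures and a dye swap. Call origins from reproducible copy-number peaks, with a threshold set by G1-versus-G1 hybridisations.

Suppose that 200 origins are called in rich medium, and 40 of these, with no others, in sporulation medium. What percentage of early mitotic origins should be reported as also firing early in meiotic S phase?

The arithmetic gives 40 out of 200, or 20%, but this measures origin choice only if both populations actually entered S phase. Acetate pre-growth and washing are shared, so the main question is what hydroxyurea does in each medium.

Its intended job is to inhibit ribonucleotide reductase, slowing forks while the checkpoint restrains late origins. Cells returned to glucose can grow, pass Start and fire early origins in 200 mM drug. Cells in potassium acetate must first induce the meiotic programme, through Ime1 and Ime2, before any origin fires. Hydroxyurea can suppress early meiotic gene expression, and here a very high dose is present before that programme begins. Much of the culture is therefore likely to remain pre-replicative at four hours, even though untreated SK1 would have largely replicated by then.

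This effect could easily account for the whole difference. An origin firing in 70% of cells gives a copy ratio of at most 1.7 if every cell enters S phase, but only about 1.14 if a fifth enter. Nitrogen starvation adds to the problem, since smaller nucleotide pools should shorten the replicated tracts. Only the strongest peaks would clear a fixed noise threshold, producing exactly the observed nested subset with no new origins. Dye swaps and G1 controls cannot correct for this loss of signal.

The 20% should not be reported as the shared fraction. It is a detection floor, and the true overlap is probably much higher, although these data cannot supply it. The meiotic arm should be repeated with hydroxyurea titrated downwards, roughly 5–20 mM being a reasonable starting range, with entry confirmed by early meiotic markers and bulk replication block confirmed by flow cytometry. A drug-free S phase time course would then show whether any of the 160 missing origins really fire late or remain unused.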